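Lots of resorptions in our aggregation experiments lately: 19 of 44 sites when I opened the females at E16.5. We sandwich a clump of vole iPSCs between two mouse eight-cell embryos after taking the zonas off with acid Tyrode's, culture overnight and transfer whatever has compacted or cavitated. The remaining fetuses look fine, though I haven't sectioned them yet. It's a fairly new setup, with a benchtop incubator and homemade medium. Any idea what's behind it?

My first suspect is too much vole contribution in some embryos, with the new culture setup close behind. Highly chimeric interspecies embryos often die after implantation, leaving normal survivors with few donor cells. Your 43% loss is high, but you need a control to separate these causes.

- The donor dose may be too high, since clumps vary and keep growing overnight. Use a counted 4 to 8 cells, and photograph aggregates before transfer, with fluorescence if the cells are labelled.
- Marginal culture can allow cavitation yet cause later losses. Use commercial KSOM with amino acids under embryo-tested oil, equilibrated overnight. Independently check for 37°C and pH 7.2 to 7.4, and check humidification.
- Selection or acid exposure may be adding losses. After overnight culture, good aggregates should be single, well-integrated late morulae or blastocysts, so transfer laggards separately. Remove embryos from Tyrode's as soon as the zona dissolves and wash three times.
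- The iPSCs may be aneuploid or still expressing their reprogramming factors. Check both if a lower dose does not help, and try an earlier passage or another clone.

Next time, run zona-free mouse pairs without vole cells alongside your usual clump and the smaller one. Aim for 20 to 30 embryos per group in separate 2.5 dpc recipients, at 6 to 8 per horn. If only the vole groups resorb heavily, it is the dose or the line. If the controls do too, fix culture and handling first, and transfer some uncultured blastocysts to test the surgery and recipients.

Open some females at E9.5 to E10.5, when failing embryos can still be scored for vole cells. Meanwhile, run a vole-specific PCR on a few tissues from your current fetuses before sectioning, since they may look fine because they are barely chimeric. If aggregation stays troublesome, injecting about five cells per blastocyst gives tighter control of dose.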